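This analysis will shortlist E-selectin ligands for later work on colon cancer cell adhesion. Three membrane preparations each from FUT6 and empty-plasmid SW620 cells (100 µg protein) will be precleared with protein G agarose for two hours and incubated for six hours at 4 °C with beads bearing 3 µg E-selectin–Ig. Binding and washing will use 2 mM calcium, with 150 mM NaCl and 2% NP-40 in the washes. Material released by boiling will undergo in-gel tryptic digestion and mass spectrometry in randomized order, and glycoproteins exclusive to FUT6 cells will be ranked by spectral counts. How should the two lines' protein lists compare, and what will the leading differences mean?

I start with what a spectral count measures: peptides from anything that boiling releases from the beads, weighted by abundance and protein length. If FUT6 created no ligands at all, I would still see two long, similar lists containing E-selectin–Ig, abundant membrane proteins and sticky contaminants, with scattered low-count exclusives on both sides. But FUT6 makes sialyl Lewis X, and calcium is present throughout binding and washing, so I expect real additional capture.

Could a leading candidate simply stick to the beads or the Fc region? It would have to escape preclearing, survive 2% NP-40 washes and appear repeatedly in FUT6 samples while remaining undetected on identical beads from controls. Ordinary stickiness should affect both lines and drop out. A partner riding on a true ligand is more plausible, since complexes such as integrin heterodimers survive NP-40. That could explain a few entries, but it is unlikely to dominate a glycoprotein shortlist, and such entries would still point to a ligand-bearing complex.

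I also wonder how much exclusivity means. Two spectra against none could be sampling noise, whereas dozens against none across three preparations would be convincing, so the ranking protects the top of the list. Real ligands captured weakly from controls will be excluded, which makes strongly enriched shared proteins worth keeping in view.

I expect substantially overlapping lists, with an additional set of glycoproteins from FUT6 cells, probably led by large, heavily glycosylated adhesion molecules and receptors. These most likely gained E-selectin-binding glycans and form a sound shortlist. Their rank reflects the amount recovered, including any change in expression, and does not measure affinity or contribution to adhesion. I would proceed as planned, then begin the follow-up by immunoprecipitating the leaders from both lines and blotting for the protein itself and with E-selectin–Ig in calcium versus EDTA.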